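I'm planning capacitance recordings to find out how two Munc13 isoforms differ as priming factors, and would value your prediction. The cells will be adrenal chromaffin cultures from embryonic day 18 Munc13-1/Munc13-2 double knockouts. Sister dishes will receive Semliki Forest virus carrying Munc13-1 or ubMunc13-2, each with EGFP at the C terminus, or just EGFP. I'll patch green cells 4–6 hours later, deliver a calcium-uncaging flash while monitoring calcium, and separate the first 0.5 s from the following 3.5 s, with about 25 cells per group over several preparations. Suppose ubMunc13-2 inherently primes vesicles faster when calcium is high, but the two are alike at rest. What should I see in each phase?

Let's split the trace by what supplies it. The flash empties already primed vesicles with time constants of roughly 20 and 200 ms, so the first 0.5 s mostly reports the resting pool, while the next 3.5 s reports new priming at high calcium.

Could faster priming leak into the burst? Suppose, roughly, we have a 300 fF pool and priming rates of 50 versus 100 fF/s. We get at most 325 versus 350 fF early, but 175 versus 350 fF later. At about 1 fF per vesicle, that uses hundreds from a store of thousands, so exhaustion shouldn't erase the difference. We do need pre-flash calcium near rest, because a prolonged elevation during loading could let ubMunc13-2 build a larger pool.

Could expression mislead us? Both constructs share a strong vector and should far exceed native levels, making modest differences less important. Protein amount would also tend to change both phases, and the fused EGFP lets us compare cells of matched brightness.

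So we should see similar bursts, perhaps slightly larger with ubMunc13-2, followed by a clearly steeper sustained rise and a higher sustained-to-burst ratio with ubMunc13-2. Both isoforms should exceed EGFP alone in both phases.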